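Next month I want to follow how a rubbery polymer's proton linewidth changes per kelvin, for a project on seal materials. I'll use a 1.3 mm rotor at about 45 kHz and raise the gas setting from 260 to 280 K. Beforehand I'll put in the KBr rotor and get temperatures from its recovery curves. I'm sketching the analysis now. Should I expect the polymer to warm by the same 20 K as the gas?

The recovery curves may well say 20 K, but that wouldn't establish how much the polymer warms. External KBr in a 1.3 mm probe at 700 MHz, at settings close to mine, can give a T1 span that matches the controller and is still about half again the span from the ⁷⁹Br shift. If that happened here, I'd see about 20 K by one measure and 13 or 14 K by the other. The temperatures themselves could differ by around 10 K.

My linewidth slope would then be about 50% steeper on the shift scale. Results aren't consistent from lab to lab, and our probe may show no gap at all, so I'll check it and won't borrow those figures as corrections.

I need a shift reference at a known temperature, obtained without T1. Then I'll let the KBr settle at 260, 270 and 280 K and record shift and T1 back to back at each. I'll do the series at slow spinning as well as at 45 kHz, since the discrepancy can appear at low speed too. A final return to 260 K will show any drift.

I'll make one comparison of absolute temperatures and another of spans, because passing one doesn't establish the other. If both are good enough for my slope, I'll carry on with the recovery curves.

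If not, I'll reexamine the reference and the fits. A remaining mismatch calls for neat methanol in the same probe, at the same settings, speed and gas flow. With Δ as the distance in ppm between its hydroxyl and methyl peaks, the temperature is 409.0 − 36.54Δ − 21.85Δ² kelvin. I'd guess its span will side with the shift, though T1 is only the likely outlier.

I'll take whichever span it supports as my starting choice and note the disagreement in the project report. If no pair agrees, I'll work out the slope on each scale and quote the range.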